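Reading hastily, I'd take a low drug count on an air filter to mean clean air. But untreated filters lose drug during sampling, probably through surface degradation, and chilling them afterwards restores nothing. What I take from this is that a capture step can leave its catch free to react, and a precaution helps only if it reaches that reaction.

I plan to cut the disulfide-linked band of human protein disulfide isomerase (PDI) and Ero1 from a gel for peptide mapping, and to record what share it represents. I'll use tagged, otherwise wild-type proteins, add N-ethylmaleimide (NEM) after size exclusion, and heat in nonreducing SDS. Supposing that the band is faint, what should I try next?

My capture step may leave something reactive too. The disulfide corresponds to the drug, and PDI's neighbouring resolving cysteine to the filter surface. Apparently buried where NEM can't get at it, it breaks the link during unfolding. I could lose most of my band and blame poor complex formation. Filters can be chemically masked, but stronger or longer NEM treatment doesn't help here.

So I'll record the wild-type share as a lower bound, and check on a reducing gel whether the partners co-purify near 1:1. Then I'll make PDI C400A, which lacks that cysteine, and treat both complexes with 20 mM NEM for 10 minutes. If its band is much stronger and migrates like wild type, I'll map that one, reporting its share separately because the mutation may stabilise the bond.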